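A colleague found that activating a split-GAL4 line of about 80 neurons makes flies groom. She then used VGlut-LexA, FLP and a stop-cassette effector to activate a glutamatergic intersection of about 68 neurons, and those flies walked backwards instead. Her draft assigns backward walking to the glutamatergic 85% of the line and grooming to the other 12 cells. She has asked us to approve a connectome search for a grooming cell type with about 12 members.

The search should wait, because its target size is unsupported. Both 12 and 85% assume that the 68 neurons are among the original 80. An intersection uses a different genotype and construct, and can apparently recruit many cells beyond the parent pattern. Every such cell would leave one more parent neuron unaccounted for. Outside cells could also be causing the backward walking.

She should first perform VGlut in situ hybridisation in the parent genotype and count reporter-positive cells with and without signal in each animal. The positions and numbers of negative cells would give her candidates, whose role in grooming would still need testing.

She should also count all three major transmitter intersections under matched conditions. Their sum can reach almost twice the parent, although the evidence is too narrow to predict her line. An excess would call for transmitter staining to assess overlap. Comparing projections and omitting FLP or one hemidriver could expose extra cells or leak.

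The draft should give separate counts, attribute each behaviour to its driver combination and acknowledge possible outside cells.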